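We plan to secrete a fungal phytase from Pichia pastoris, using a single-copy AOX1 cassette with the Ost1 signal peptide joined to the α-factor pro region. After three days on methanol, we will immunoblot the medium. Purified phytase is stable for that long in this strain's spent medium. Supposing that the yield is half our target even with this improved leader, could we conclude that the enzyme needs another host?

Most people would first blame proteases in the broth, but the enzyme's stability in spent medium argues against them.

The weak point is the word "improved". A part earns that description by relieving whatever limited one particular product. Give it a product limited at some other step and it may do nothing, or do harm, so its performance sets no ceiling for the system.

This hybrid owes much of its reputation to superfolder GFP, which it secretes well in Pichia. Yet even that protein needs the pro region chiefly to enter the ER after translation, a difficulty that cotranslational Ost1 avoids. In wild-type S. cerevisiae, adding the pro region to Ost1 speeds ER export but lowers GFP yield, with greater loss to the vacuole through Vps10. I wouldn't assume that mechanism in your host. Still, labs report conflicting rankings for different proteins, and the ordinary α-factor leader can give over twice as much of a phytase as the hybrid. You might abandon a host that could meet your target.

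You could conclude only that this construct falls short. To learn more, put your enzyme behind Ost1 alone, the hybrid and the complete α-factor leader, each in one copy at the same locus. Induce them together at your intended expression level and blot both cells and medium. Then check cleavage by mass spectrometry after deglycosylation, because the most abundant product may be incompletely processed.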